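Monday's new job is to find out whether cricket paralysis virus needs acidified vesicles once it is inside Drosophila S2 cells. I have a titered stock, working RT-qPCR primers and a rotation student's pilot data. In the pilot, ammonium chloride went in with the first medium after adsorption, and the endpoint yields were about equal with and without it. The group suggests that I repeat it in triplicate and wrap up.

Triplicates would only tell me more precisely what happens on that one schedule. A virus can finish normally in cells soaked in drug from the outset, yet be badly inhibited when that dose lands during its fastest growth. The evidence comes from too few systems to predict ours. My flasks are better spent on different starting times.

I'll begin with a synchronized one-step curve. That will place my additions at the end of adsorption, the foot of the climb, its middle, its top and the plateau, with extras wherever gaps near the climb exceed a sixth of the cycle. The middle flask is the one I cannot skip. Controls get identical handling, I save a sample at every addition, and everything comes down together.

Then I'll graph log10(treated/control) for RNA and infectivity by starting hour. Any trough sends me to bafilomycin, a translation check and vesicle pH readings under early and late dosing, since sudden exposure might simply injure cells. I'll accept a negative only when the graph is flat and the vesicles were demonstrably neutralized.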